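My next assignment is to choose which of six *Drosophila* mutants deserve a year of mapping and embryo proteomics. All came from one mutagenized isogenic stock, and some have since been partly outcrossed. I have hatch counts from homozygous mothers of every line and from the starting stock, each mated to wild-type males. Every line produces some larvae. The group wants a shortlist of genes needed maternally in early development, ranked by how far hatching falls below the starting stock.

I should add balancer sisters and stage embryos before ranking anything. The starting stock could lose as much as half its eggs, so a valuable mutant might barely fall below it. Subtracting that loss won't work, because outcrossed lines may no longer share it. Ranking against sisters alone could reward recessive background defects.

For each line I'll compare both controls, using common fathers. Wherever they disagree substantially, I'll fix at least 150 eggs per cross, sampling around 50 and 90 minutes after laying, and assign mitotic cycles with DAPI. I'll run an ordinal logistic regression on genotype and collection time, Holm-correcting the three pairwise comparisons.

The deciding step is to locate the starting stock's arrest, perhaps before the first mitosis ends, and repeat the fit with those embryos excluded from every genotype. The group will see both fits and the excluded fractions.

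Lines make my shortlist if the controls then agree and the mutant remains delayed against each. Lines failing only at the background's stage stay unresolved until outcrossed or rescued.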